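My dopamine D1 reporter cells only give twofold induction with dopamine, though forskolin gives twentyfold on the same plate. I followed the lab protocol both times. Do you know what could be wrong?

I'd first suspect oxidised dopamine, followed by low D1 expression. The forskolin response shows that the cAMP pathway and reporter work, which points to the ligand or receptor.

Dopamine degrades quickly in warm, neutral medium, and stored solutions can lose activity too. Make a fresh 10 mM stock in dilute acid, protect it from light, and dilute just before use. Include about 100 µM ascorbate in all wells, including vehicle.

On one plate, compare old and fresh dopamine from 1 nM to 100 µM, alongside forskolin and a more stable D1 agonist such as SKF-81297 at 1 µM. Read at four to six hours if this is CRE luciferase. If fresh dopamine or SKF restores induction, the dopamine was the problem. If only the higher doses work, your protocol's concentration may be too low.

If both agonists plateau around twofold, the cells have probably lost receptor expression, which can happen while the reporter stays intact. Thaw an early vial and check that you're using the selection antibiotic for the receptor as well as the reporter. Transiently adding a D1 plasmid is a useful test and stopgap, and if that rescues the response but early cells remain weak, re-sort or reclone the line.

Ask what induction others got with these cells, too, since dopamine needn't match forskolin.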